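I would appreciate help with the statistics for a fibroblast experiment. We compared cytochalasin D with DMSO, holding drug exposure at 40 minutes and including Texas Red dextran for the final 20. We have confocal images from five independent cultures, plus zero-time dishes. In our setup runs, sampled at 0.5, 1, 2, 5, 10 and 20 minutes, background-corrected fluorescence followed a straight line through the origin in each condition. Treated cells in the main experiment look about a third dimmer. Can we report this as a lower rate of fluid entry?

Images like these arise as cells take in labelled medium and retain some or all of it, so brightness equals what entered minus what left. When fluid returns to the medium within minutes, the uptake curve bends early. An actin drug that also slows this return can then hide its own effect on entry, and you would need a pulse of about one minute plus a separate efflux assay.

Your curves are straight from half a minute through the full 20 minutes, with and without drug. Appreciable loss would have bent them, and a rapidly filling and emptying pool would have shown as a steep start or a positive intercept. Your endpoint therefore measures entry, and the standard analysis is appropriate.

1. Check that paired samples were imaged with the same settings and that no cells are saturated.
2. Segment cells while blind to treatment, using fixed rules to exclude damaged cells and those cut by the image edge. Include the whole cell depth, since cytochalasin changes cell shape.
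3. Sum the fluorescence in each cell, subtract local background, and subtract the mean of the corresponding zero-time dish.
4. Calculate one mean per condition for each culture. Divide by 20 minutes to express uptake as fluorescence per cell per minute.
5. Calculate the treated-to-DMSO ratio for each culture. Take logarithms, find their mean and 95% t interval with four degrees of freedom, and transform back. The percentage inhibition is 100 × (1 − ratio).
6. Plot the five pairs, and show the setup time course beside them to support your choice of endpoint.

If the interval lies below one, report that cytochalasin D lowers the rate of fluid entry by the estimated amount at this dose. You can keep the 20-minute protocol for these cells, and recheck linearity if you change the cell line or the treatment.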